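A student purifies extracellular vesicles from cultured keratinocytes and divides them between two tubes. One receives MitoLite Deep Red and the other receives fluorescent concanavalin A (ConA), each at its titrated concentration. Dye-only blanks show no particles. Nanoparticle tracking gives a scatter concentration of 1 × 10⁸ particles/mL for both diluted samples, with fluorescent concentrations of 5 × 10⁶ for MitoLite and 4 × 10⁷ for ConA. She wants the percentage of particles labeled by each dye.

**1. When can ConA make a MitoLite count misleadingly low?**

When vesicles are incubated with both dyes at once, MitoLite detection can almost vanish despite their different targets. Dual labeling therefore calls for MitoLite first, ConA later, and comparison with single stains.

**2. Could that explain her lower MitoLite count?**

No. Each tube received one dye, so her MitoLite sample never met ConA.

**3. What should she report?**

She should divide fluorescent concentration by scatter concentration as usual, giving 5% for MitoLite and 40% for ConA. No restaining is needed.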